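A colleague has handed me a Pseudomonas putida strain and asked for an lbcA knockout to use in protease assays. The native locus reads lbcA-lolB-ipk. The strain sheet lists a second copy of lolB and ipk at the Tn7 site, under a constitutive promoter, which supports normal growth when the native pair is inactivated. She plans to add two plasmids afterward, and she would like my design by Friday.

Removing lbcA is risky when cells depend on the essential genes behind it, because even an in-frame deletion may reduce their expression. That would call for a retained cassette driving transcription along the operon. This strain, however, gets enough LolB and Ipk from the Tn7 site, whatever happens to the native transcript. I will make the standard unmarked in-frame deletion by joining equal arms, integrating the vector, counterselecting on sucrose and confirming the allele by PCR and sequencing. That leaves her resistance markers available for the plasmids.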